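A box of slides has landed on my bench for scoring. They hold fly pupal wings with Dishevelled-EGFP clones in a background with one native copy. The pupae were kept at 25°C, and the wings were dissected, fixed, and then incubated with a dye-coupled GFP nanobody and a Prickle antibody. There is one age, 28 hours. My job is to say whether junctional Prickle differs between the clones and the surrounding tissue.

A nanobody against tagged Dishevelled makes me pause. When one is induced in living cells and hauls the scaffold off junctions, it can release Prickle despite the native copy. That release can be brief and can reach cells outside the clone, which would make a single time point and a nearby reference risky.

Here, though, the nanobody went on after fixation. It is only a stain, and nothing was pulled from a living junction. I have no induction to time or wave of release to map, so an ordinary mosaic comparison will do.

I will outline junctions, subtract background, and measure mean Prickle intensity inside each clone and in nearby unmarked tissue in the same image. As usual, I will set aside junctions on the clone boundary, since they belong to both genotypes. Dividing inside by outside and averaging gives me one ratio per wing. I will report the mean and confidence interval across wings, after checking for saturation and bleed-through. Any difference describes the steady state of cells carrying the tagged protein.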